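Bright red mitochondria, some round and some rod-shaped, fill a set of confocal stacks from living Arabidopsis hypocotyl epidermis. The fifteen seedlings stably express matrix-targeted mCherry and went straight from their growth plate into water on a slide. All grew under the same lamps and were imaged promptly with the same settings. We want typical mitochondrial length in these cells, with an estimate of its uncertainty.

Begin with how a recorded length arises. An organelle has a native length, preparation may change it, and the optics and software turn its fluorescence into an outline. Averaging reduces random variation between samples, but preserves any shift that they all share.

Such a shift can arise with MitoTracker Red, which can make Arabidopsis mitochondria appear longer than protein markers do. Here, however, the red light comes from mCherry made by the plants, and the seedlings were simply mounted in water. There is no staining effect to estimate, so the ordinary calculation applies.

1. Outlines depend on processing, so apply one segmentation procedure to every stack. Inspect the results to make sure that touching organelles have not been merged.

2. Outlines are recorded in pixels, so use the image calibration to express each organelle's long axis in micrometers.

3. Mitochondria within a plant share its history, which makes the seedling the independent unit. A few long organelles can pull a mean upward, so summarize each seedling by its median length, m.

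4. Each plant deserves equal weight, so calculate typical length as M = Σm / n, with n = 15.

5. Uncertainty follows from the variation between plants. Calculate the standard deviation as s = √[Σ(m − M)² / (n − 1)] and the standard error as s / √n.

6. Provided that the medians are roughly normally distributed, the 95% confidence interval is M ± 2.145 × s / √15, using the t value for fourteen degrees of freedom.

7. Shape depends on tissue and illumination, so state the cell layer and light conditions alongside the reporter line.

Report M and its interval as the baseline for these cells. As with any reporter, a key claim about shape merits confirmation with a differently targeted marker, but these stacks can be analyzed as they stand.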